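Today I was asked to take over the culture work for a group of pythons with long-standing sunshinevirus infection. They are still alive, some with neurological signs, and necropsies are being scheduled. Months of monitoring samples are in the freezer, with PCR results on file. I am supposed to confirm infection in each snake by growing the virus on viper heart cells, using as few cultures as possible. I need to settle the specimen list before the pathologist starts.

My first thought was brain, since that is where the signs point. But I need virus that can still infect cells, and lesions do not promise that. Months into this infection, brain tends to be damaged yet negative in culture, and lung can fail despite visible inclusions. Immune-mediated injury might explain the brain, though that is untested. I will leave both organs to the pathologist for histology.

What I can exploit is prolonged shedding, because it lets me choose among dates. I will have combined oral-cloacal swabs taken into buffered saline weekly, with a portion frozen. Any snake due for euthanasia soon gets swabbed several times.

Then comes the important decision. I will line up each animal's new and archived swabs by qPCR and give its first culture to the highest load. The early tubes must be included, as loads swing and are usually lower beyond seven months or so. I have no validated threshold, so I will go by rank. If a snake has only scattered weak positives and negative blood PCR, I should consider contamination from a cage-mate and retest, remembering that blood can trail by weeks.

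Cloacal material is dirty, but I can manage that. I will vortex it, spin out the debris, put it through a 0.45 µm filter and include antibacterial and antifungal agents in the medium.

The second culture gets liver and kidney from necropsy, pooled to save a flask, homogenised and clarified. Spare fluid and tissue go into the freezer.

I will passage about once a week, look for syncytia and test supernatants by qPCR, treating samples from uninfected animals identically. If both cultures fail, I will thaw another strong swab. Negative organs will not mean an uninfected snake.

The basis for all this is slim, and a lone terminal swab might do no better than tissue, so I will log the source and date of every success. My report will claim only infectious shedding from swab isolates, since they cannot show virus within lesions.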